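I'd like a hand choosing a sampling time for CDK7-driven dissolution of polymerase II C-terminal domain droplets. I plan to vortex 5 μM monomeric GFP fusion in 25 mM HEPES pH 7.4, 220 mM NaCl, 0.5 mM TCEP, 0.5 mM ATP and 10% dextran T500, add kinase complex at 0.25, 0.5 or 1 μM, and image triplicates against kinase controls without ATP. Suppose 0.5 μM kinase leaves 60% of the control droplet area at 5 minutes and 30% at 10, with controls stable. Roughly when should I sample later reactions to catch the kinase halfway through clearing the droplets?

Droplet area reports how much fluorescent protein remains condensed, so anything that solubilises the CTD could resemble phosphorylation. ATP is a candidate because the controls lack it. However, its general solubilising action usually requires several millimolar or more, and 0.5 mM adds only a few millimolar of ionic strength to 220 mM salt. The CTD also has little charge for ATP to bind. With an inactive kinase, the droplets should therefore persist, and a direct ATP effect would more likely appear promptly on mixing than progress over ten minutes. Stable, equally imaged controls also argue against bleaching or settling.

CDK7 does need magnesium, which the recipe omits. The supposed clearing implies that some is supplied, perhaps with the enzyme, so its concentration should be confirmed and held constant, typically at a few millimolar, from the pilot onwards.

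The halfway point lies between the two measurements. Linear interpolation gives 6.7 minutes and exponential interpolation gives 6.3, so later reactions should be sampled about 6.5 minutes after adding 0.5 μM kinase under the same conditions. Rough starting estimates are 13 minutes at 0.25 μM and 3 minutes at 1 μM, if the rate scales with enzyme.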